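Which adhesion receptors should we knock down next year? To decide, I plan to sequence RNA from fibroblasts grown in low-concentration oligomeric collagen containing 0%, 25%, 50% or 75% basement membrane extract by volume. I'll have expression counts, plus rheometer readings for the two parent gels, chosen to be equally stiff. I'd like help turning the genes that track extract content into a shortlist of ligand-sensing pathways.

Your shortlist depends on whether stiffness also tracks extract content, and the parent gels cannot tell you. Dilute pig skin oligomeric collagen softens at 50% and 75% Matrigel despite matching it beforehand. If your materials do likewise, you could spend the year pursuing mechanical responses as though they were ligand responses.

Before growing cells for RNA, define an acceptable stiffness range and measure the storage modulus, G′, for both parents and every mixture, including 25%. Use your culture lot of extract. Allow 30 minutes of gelation on the rheometer at culture temperature, and read triplicates at 1 Hz and 1% strain.

If mixtures fall below the range, a stronger stock that maintains final collagen concentration is worth trying, although only fresh readings will show whether it works.

Rank genes by their trend across the gels that meet your range, remembering that fibril architecture can still contribute. If a candidate's trend relies on unmatched gels, mark it as confounded by stiffness and do not shortlist it as ligand specific.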